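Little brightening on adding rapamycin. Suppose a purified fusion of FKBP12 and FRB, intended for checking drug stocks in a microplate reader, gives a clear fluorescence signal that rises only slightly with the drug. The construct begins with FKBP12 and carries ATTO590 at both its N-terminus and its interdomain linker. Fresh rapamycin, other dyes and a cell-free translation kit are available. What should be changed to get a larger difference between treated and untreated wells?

Rebuild the sensor, starting with its labels and domain order. Double labelling can improve antibody sensors, but in this fusion a second dye in the linker lowers the response. Raising the detector gain will not cure that, because it scales both readings alike.

1. Remove the labelling site from the linker. Why the extra dye hurts is unknown. It may add quenching that binding cannot relieve, or it may stay bright and dilute the change. Leave it out in either case.
2. Put FRB ahead of FKBP12. A single N-terminal dye responds more in this order, whether it is ATTO520, tetramethylrhodamine or ATTO590. FRB has four tryptophans to FKBP12's one, so it probably provides more quenching for binding to release, though altered geometry could be the explanation instead.
3. Switch to ATTO520, which responds best of those three. Incorporate it into a short N-terminal tag during cell-free translation. Allow eight flexible residues after the tag and about fifteen between the domains.
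4. Purify the protein and dilute it to 0.5 nM in phosphate-buffered saline containing Tween 20 and 1% bovine serum albumin.
5. Add 1 µM rapamycin to one set of wells and the same amount of solvent alone to another. Read both at 25 °C.
6. Divide fluorescence with rapamycin by fluorescence without it. Judge the rebuild by this ratio, since raw brightness does not tell you how well it responds.
7. Expect about 1.5-fold brightening. Most of the quenching persists in the bound sensor, so a change of this size is normal.

If you later adapt the design to another ligand-bridged pair, begin with the more tryptophan-rich domain first, make the reverse order too, and keep whichever responds more to saturating ligand in a side-by-side test at equal sensor concentration. For the rapamycin stock checks, move to the singly labelled FRB-first protein.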